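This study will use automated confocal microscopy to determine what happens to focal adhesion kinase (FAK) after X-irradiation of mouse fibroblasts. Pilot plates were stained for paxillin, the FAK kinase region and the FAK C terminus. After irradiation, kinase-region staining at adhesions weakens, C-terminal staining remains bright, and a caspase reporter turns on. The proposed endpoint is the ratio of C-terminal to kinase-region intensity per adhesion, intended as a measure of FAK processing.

The ratio will not be interpreted as cleavage until the source of the C-terminal signal is established. DNA damage can induce FRNK, a separately transcribed protein that shares FAK's C terminus and occupies adhesions. Replacement of FAK by FRNK would raise the ratio just as a retained fragment would, regardless of caspase activity.

The primary control will be irradiated and untreated cells with an upstream FAK exon disrupted and the FRNK unit intact. After verifying the absence of full-length FAK, we will measure both channels within paxillin masks. C-terminal signal induced in these cells cannot derive from cutting FAK.

Supporting wells will receive QVD-OPh, with caspase inhibition verified. RT-PCR will target the unique FRNK first exon, a FAK-only region and a shared region, for which FRNK predicts induction, no change and an increase. Deleting the FRNK-specific noncoding region will provide confirmation.

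Each channel will be reported separately. If FRNK is confirmed, its gain and FAK's loss will be analyzed as two outcomes. Cleavage-site work will proceed only for signal that depends on the parent.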